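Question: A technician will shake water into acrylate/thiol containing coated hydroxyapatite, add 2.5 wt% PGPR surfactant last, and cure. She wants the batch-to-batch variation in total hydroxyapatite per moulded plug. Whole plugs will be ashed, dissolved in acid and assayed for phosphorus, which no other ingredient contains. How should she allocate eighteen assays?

Model answer: A small amount of one stabilizer is being added to droplets already covered by another. It may achieve little, probably because the covering obstructs it, so these plugs could have closed pores. Where connections matter, one would try monomer-diluted PGPR before the last water portion, with shaking, as premixing can cost stability. That timing would need checking, because laboratories' findings vary.

To bias an assay, though, closed pores must keep something from entering or leaving. Ashing destroys the polymer walls, and the acid then reaches all the mineral. Open and closed plugs holding equal amounts of hydroxyapatite give the same answer.

She should make six independent batches and assay three plugs from each in random order, using analysis of variance to separate variation between batches from that within them. The PGPR can go in last, as planned.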